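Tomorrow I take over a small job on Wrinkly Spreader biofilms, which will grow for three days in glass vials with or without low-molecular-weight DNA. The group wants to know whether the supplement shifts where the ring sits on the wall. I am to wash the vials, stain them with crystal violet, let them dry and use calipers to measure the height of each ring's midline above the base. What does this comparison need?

DNA, glass and crystal violet make me think of dye recovery. These biofilms keep more stain after ethanol when they are grown with DNA, while the ethanol readings stay near the controls. If I were judging the amount of attachment from an eluate, I would follow the ethanol with acetic acid.

But my measurement is a distance, taken with the stain still on the wall. Nothing gets eluted, so no result depends on what share of the dye dissolves. Whether the stronger retention comes from densely packed cells or from trapped DNA, the color only has to show me where the ring is.

The ordinary plan is therefore right. I will give each vial 6 mL of culture, wash three times with water on day three, stain with 0.05% w/v crystal violet for 2 minutes and wash three more times. Once the glass is dry, I will measure one midline height per vial and report the difference between the group means in millimeters, with its confidence interval.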